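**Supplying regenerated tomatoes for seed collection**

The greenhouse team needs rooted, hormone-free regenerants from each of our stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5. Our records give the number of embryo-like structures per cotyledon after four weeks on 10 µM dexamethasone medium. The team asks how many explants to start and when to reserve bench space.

Run a pilot with bead-delivered inducer, and plan from its rooted plants. The recorded counts cannot predict supply, because structures on that medium arrest while globular.

1. Drip sterile 1.6% alginate, 10 µl at a time, into excess 1% calcium chloride, which sets the beads.
2. Wash out surplus calcium by equilibrating for over an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES (pH 5.8).
3. Load the beads in that medium with 10 µM dexamethasone. Try two hours, as no time is established.
4. Put one on each young cotyledon's upper face, using hormone-free, dexamethasone-free plates. This is the essential step, giving fewer embryos that can mature.
5. Include solvent-only beads and a few explants on dexamethasone plates, because the evidence is qualitative.
6. Inspect from week four, moving cotyledonary embryos to inducer-free medium to grow on.
7. Divide the plants required by rooted plants per explant to size each batch. Book benches for after week eleven, since shoots take about that long.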